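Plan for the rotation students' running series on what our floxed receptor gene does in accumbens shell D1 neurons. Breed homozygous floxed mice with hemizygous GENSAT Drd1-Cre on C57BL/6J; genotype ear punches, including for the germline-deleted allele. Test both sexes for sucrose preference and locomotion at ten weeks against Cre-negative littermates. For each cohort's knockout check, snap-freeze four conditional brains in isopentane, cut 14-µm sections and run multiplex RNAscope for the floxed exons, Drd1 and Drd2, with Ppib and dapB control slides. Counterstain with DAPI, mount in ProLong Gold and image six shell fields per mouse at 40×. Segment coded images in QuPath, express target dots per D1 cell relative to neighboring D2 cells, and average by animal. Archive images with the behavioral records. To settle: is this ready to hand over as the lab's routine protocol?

Several of the usual hazards of a conditional knockout are already covered. Genotyping for the deleted allele should catch germline recombination, Ppib and dapB report on RNA quality and background, and probing the floxed exons avoids counting a surviving truncated transcript. Segmentation in densely packed striatum will misassign some dots, but that would mostly make a good deletion look incomplete.

The harder case is a convincing result from a poor deletion. Only conditional brains are stained, so neighboring D2 cells stand in for what D1 cells would have expressed without Cre. That works only if the two populations normally express similar amounts, and many receptors differ sharply between them. If yours is naturally several times lower in D1 cells, you would see a low ratio with little or no recombination. Both control slides would pass, and every cohort would repeat the same reassuring number. Conversely, a receptor normally enriched in D1 cells could be substantially depleted and still look untouched. Nothing in the plan establishes the starting ratio, and any loss from the D2 cells themselves would also be hard to recognize.

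There is also a gap between where you look and where Cre acts. Drd1-Cre is active in dorsal striatum, accumbens core and other regions, beginning in development. Shell images could confirm deletion perfectly while a locomotor or sucrose phenotype arose elsewhere. That does not spoil the behavioral comparison, but it limits what students can say about it.

I would hand this over after two changes. First, process Cre-negative floxed littermates, which you already breed, alongside the conditional brains, comparing dots per D1 and per D2 cell between genotypes as well as the ratio. I am confident that the check risks falsely certifying a knockout without them, although how badly depends on your receptor's normal distribution. Second, have the protocol describe behavioral effects as following deletion in Drd1-Cre lineage cells, since attributing them to the shell would risk naming the wrong region.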